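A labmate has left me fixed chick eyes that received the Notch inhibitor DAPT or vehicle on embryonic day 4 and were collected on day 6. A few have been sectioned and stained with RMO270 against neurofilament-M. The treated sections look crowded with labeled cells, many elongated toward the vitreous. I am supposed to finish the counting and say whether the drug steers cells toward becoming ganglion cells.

What catches my eye is neurofilament-M at day 6. At this age it also appears transiently in amacrine, horizontal, bipolar and photoreceptor precursors, as does RA4. Extra neurogenesis of any kind could therefore look like a switch to ganglion fate. Elongation toward the vitreous proves nothing, since amacrine and horizontal precursors travel that way too. The overcount is unmeasured but probably substantial, so I need different markers.

1. I will match embryos by Hamburger–Hamilton stage, because labeling shifts considerably across stages 27–31.
2. I will take 10 µm sections at one fixed location 50–600 µm from the optic nerve head, since the center matures first.
3. I will apply mouse anti-Islet1, starting at 1:50, with rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 could replace Islet1, provided both groups get the same marker.
4. My main count will be Islet1-positive, Prox1-negative nuclei in thin confocal planes across the whole retinal thickness. Prox1 screens out horizontal cells.
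5. I will remove choline acetyltransferase-positive cells or cross-check with Brn3a, whichever marker I choose. Cholinergic amacrine cells emerge around day 6 with Islet1 but without Prox1 or Brn3a, and DAPT could bring them forward.
6. In both groups, I will confirm that my marker avoids AP2α-positive cells and that Islet1 and Hu C/D largely agree. Neither check replaces step 5, and cholinergic cells lack AP2α anyway.

To pair two mouse antibodies, I will develop Islet1 first at about 1:5,000 with tyramide, then stain conventionally for the second. A control must show that the ordinary secondary cannot see the diluted Islet1 antibody.

The RMO270 counts will be reported as mixed neuronal precursors and young neurons. My ganglion counts remain estimates, since their basis is marker overlap without lineage tracing. Any follow-up from day 7 onward needs a validated, more specific marker, such as Brn3a.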